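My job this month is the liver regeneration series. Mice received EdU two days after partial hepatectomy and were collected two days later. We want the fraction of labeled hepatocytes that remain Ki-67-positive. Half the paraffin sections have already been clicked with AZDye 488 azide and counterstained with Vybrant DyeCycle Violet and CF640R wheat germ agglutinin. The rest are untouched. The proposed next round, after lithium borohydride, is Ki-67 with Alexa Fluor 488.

The decision that matters most is where Ki-67 goes. Antibody-bound Alexa Fluor 488 bleaches readily, but clicked AZDye 488 is still strong after two treatments. Following the proposal would make almost every labeled hepatocyte seem to be cycling, including those that had stopped. Here is what I will do instead.

1. On clicked slides, I will close green to all further markers and move Ki-67 to a well-separated channel. If I choose far-red, the wheat germ agglutinin must go first, which takes two 15-minute treatments with 1 mg/mL lithium borohydride.

2. On untouched slides, I can keep the green antibody by imaging it first. I will bleach for 15 minutes, make sure it has vanished, and only then click. The reaction tolerates earlier borohydride.

3. I will click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Using 2–10 µM azide would raise the background.

4. I will register rounds on DyeCycle Violet. It persists too, so neither it nor EdU needs renewing.

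5. After every bleach, I will take an image before adding antibody, at the coming round's settings. The residual fraction is (post-bleach intensity − background) / (pre-bleach intensity − background), so I also need a pre-bleach image at those settings.

6. I will carry an adjacent section through everything except the Ki-67 antibody. The proportion of its EdU nuclei above my Ki-67 cutoff estimates the false-positive rate.

If anyone has already stained green Ki-67 after clicking, those double positives are uninterpretable without proof that the EdU signal was removed. Staining in EdU-negative nuclei only shows that the antibody works. I would redo it in another color on a neighboring section.

The persistence has been described only qualitatively, in mouse paraffin tissue, and its mechanism is unknown. Any change of azide dye, preparation or bleach will need its own test with step 5.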